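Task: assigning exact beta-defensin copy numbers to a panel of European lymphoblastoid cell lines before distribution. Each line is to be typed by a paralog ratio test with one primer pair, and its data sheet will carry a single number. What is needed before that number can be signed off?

The usual practice is to accept a confident integer that repeats, but both checks can pass when the count is one short. A primer-site variant can keep one copy from amplifying in every run. With one pseudogene-based test of this locus, around 10% of European calls are low. Single-marker quantitative PCR is no safeguard, because it can read low too. Until a line is confirmed, enter its result in the form "5 detected, 6 not excluded". Sign off an exact number after multiplex ligation-dependent probe amplification (MLPA), which measures several sites and recovers the overlooked copy.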